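When does a changed reading mean that only the gauge has changed?

Mating pheromone can make yeast accumulate more fluorescent reporter protein regardless of the genetic switch controlling it. Nobody knows how, but an unresponsive switch can appear to have been turned on.

The chemical DTT makes yeast recycle internal membranes, a process followed through the clipping of a protein tag. It probably slows the clipping too, so recycling is underestimated. Both treatments seem to act on the gauge itself.

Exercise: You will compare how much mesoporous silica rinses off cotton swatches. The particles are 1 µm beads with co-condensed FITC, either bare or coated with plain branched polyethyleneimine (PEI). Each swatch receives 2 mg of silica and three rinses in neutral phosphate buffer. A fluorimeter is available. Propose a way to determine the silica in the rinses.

Solution: The groups differ by a treatment applied right beside the label, which may therefore change the signal per bead. PEI is the counterpart of pheromone or DTT, and dye emission replaces protein production or clipping. Dimming would make coated beads seem to resist rinsing.

Related nanoparticles become roughly 5 to 20 times fainter with PEG-PEI, perhaps through local acidity, even though positive charge suggests brightening. For this size, polymer and buffer, that is only a suspicion. Test it by reading both bead types at equal silica concentration. Then rock the rinses overnight in 1 M NaOH, confirm that these larger beads have dissolved, and read at 490/520 nm against identically digested standards from each bead stock.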